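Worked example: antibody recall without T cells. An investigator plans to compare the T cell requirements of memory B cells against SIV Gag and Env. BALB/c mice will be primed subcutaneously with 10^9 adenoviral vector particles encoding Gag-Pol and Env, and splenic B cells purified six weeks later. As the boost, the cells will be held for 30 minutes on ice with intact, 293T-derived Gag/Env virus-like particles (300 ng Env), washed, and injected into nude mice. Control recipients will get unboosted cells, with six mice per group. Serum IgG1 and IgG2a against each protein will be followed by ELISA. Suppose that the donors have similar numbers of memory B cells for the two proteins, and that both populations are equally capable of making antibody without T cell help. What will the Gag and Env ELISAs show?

A memory B cell can be recalled only if its receptor meets its antigen, so the outcome depends on what each population can bind during the 30 minutes on ice. Env projects from the particle surface in multiple copies. Env-specific cells will bind particles, keep them through the wash and carry them into the recipient, where receptor cross-linking can drive activation. Gag lies inside the lipid envelope. Gag-specific cells cannot reach it in an intact particle, and the unbound particles are then washed away. The two populations thus receive very different boosts, despite their equal numbers and capabilities.

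Some Gag might still become available, from damaged particles in the preparation or from particles carried over on other cells and broken down in the mouse. To even out the responses, however, this would have to provide a stimulus comparable to particles bound directly to the receptors. Intact particles, a cold incubation and a wash leave little opportunity for that. Any Gag released later would be scarce and diluted, and Env-specific cells that internalise particles will mostly degrade it to peptides, which do not stimulate Gag-specific B cells. Nude mice lack the conventional T cells that could respond to those peptides.

The Env ELISAs should therefore show IgG1 and IgG2a rising above the unboosted controls, although not necessarily equally, while both Gag isotypes stay at or near control levels. This will look as though Gag memory requires T cells and Env memory does not, but the difference will come from antigen accessibility. A fair comparison needs Gag presented in an exposed, similarly multivalent form, such as stabilised envelope-free cores or Gag displayed on a particle surface, with binding to Gag-specific B cells confirmed. Parallel recipients given primed T cells would then show how much each response gains from help.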